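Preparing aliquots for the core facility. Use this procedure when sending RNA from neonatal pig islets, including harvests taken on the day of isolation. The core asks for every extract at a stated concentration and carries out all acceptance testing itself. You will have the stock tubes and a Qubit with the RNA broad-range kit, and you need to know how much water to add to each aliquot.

Use the Qubit normally. Its IQ score can miss degradation in these islets, but here you are reading only concentration and making no judgement of integrity.

1. Calibrate with the kit standards, because readings are calculated from them.
2. Measure each stock, diluting and rereading any above range so that the value is usable.
3. Calculate stock volume as target concentration × final volume ÷ stock concentration, which delivers the requested amount.
4. Make up the volume with nuclease-free water to avoid introducing RNase, and send the aliquots.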